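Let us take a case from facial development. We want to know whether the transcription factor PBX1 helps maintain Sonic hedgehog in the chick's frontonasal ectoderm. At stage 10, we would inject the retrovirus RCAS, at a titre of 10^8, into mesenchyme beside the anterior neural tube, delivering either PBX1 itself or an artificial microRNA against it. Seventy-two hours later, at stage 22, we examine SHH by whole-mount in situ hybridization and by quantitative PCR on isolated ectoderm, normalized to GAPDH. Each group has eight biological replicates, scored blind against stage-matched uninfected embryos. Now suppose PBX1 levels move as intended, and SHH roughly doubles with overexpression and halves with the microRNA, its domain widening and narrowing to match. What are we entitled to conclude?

Suppose we turn out to be wrong, and ask what our controls missed. Uninfected embryos cannot reveal effects of the needle, the virus or microRNA expression itself. But both arms share the injection and RCAS, and SHH moves in opposite directions, so a common insult cannot explain both. We would need microRNA toxicity or an off-target effect to halve SHH while excess PBX1 independently doubled it. That is possible, but much less likely than one dose-dependent relationship. A scrambled microRNA or a rescue would tighten the knockdown arm.

Could we instead be misled by GAPDH shifting? It would have to move about twofold in each direction, and it still would not explain the matching in situ domains, which need no normalization.

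Finally, we might misplace the action. RCAS replicates and spreads, so after 72 hours both mesenchyme and ectoderm may be infected. That limits the mechanism we can claim, but leaves the effect on SHH standing.

We can reasonably conclude that PBX1 positively regulates the amount and extent of SHH expression in the frontonasal ectoderm, consistent with helping to maintain it. We have not shown that it acts directly or within the ectoderm itself, nor separated maintenance from initial induction.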